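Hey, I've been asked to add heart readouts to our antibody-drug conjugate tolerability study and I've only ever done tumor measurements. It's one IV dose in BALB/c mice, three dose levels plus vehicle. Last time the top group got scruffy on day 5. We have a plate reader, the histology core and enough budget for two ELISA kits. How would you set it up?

I'd buy two mouse cardiac troponin I kits and sample before signs appear, since troponin can normalize by then despite lasting damage.

1. Take five mice per group at 24 hours, 48 hours, day 5 and, for delayed injury, day 21. If numbers are tight, prioritize vehicle and top dose. Timing varies between labs and your conjugate may act later, so check with a pilot spanning 6 to 72 hours.
2. Weigh and score daily, twice daily on days 4 to 7, with agreed humane endpoints. Sample any mice euthanized early.
3. Bleed terminally from the vena cava, since cardiac puncture can raise troponin. Freeze serum at -80°C and run duplicates, checking the kit's volume requirement and capacity first.
4. Weigh hearts, fix in formalin for 24 to 48 hours, and request blinded H&E and trichrome scoring. These can miss injury, so save a piece in glutaraldehyde for electron microscopy.

Tell the pathologist the strain, because BALB/c mice develop spontaneous epicardial calcification that can be mistaken for toxicity.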